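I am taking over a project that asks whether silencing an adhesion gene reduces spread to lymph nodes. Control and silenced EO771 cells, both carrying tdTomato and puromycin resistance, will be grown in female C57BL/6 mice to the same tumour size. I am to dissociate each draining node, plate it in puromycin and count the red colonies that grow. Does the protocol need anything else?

Red signal in these nodes makes me pause, because follicular dendritic cells accumulate tdTomato from the tumour and sinus macrophages contain it too. That matters when someone treats node fluorescence as tumour burden, or assumes that every red, CD45-negative event is a cancer cell.

My readout, though, is growth under selection. To give me a colony, a cell must be alive, carry the resistance gene and divide repeatedly. A host cell holding borrowed protein has not gained that gene, and debris cannot grow. However the reporter reaches the follicles, it cannot add colonies to my plates. I have no reason to sacrifice part of each node for network staining.

The ordinary precautions will do. I will confirm that the puromycin dose kills cells from a tumour-free node and that both lines plate with similar efficiency. I will dissociate all nodes alike, plate dilutions that give separate colonies, and culture them for the same period. Then I will compare colony-forming cells per node between the groups, as planned.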